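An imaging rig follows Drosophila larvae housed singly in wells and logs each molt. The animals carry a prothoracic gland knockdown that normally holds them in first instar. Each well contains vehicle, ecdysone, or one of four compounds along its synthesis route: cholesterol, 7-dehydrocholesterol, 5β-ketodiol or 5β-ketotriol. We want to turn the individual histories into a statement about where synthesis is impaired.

Assume each molt requires sufficient hormone, and output depends on both substrate and remaining enzyme activity. RNAi leaves activity above zero, so added substrate can raise output even when it enters before the defect. That increment can suffice for one molt in most animals. Reaching L2 therefore cannot identify the defect's position.

Reaching L3 is more demanding. Reduce each history to its highest instar just before controls pupariate, and let f be the L3 fraction. Ecdysone bypasses synthesis, so the attainable gain is f(ecdysone) − f(vehicle). Provided this is large, compound x recovers the share

R(x) = [f(x) − f(vehicle)]/[f(ecdysone) − f(vehicle)].

Three predictions follow. If only supply is deficient, the enzymes are intact, so cholesterol gives R near one and development finishes. If one reaction limits output, R stays low until that reaction is bypassed and then jumps. If many reactions are weak, each later entry point skips more of them, so R rises gradually.

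This argument assumes comparable delivery of the compounds and has limited experimental support. Test any gradient against enzyme transcripts from isolated ring glands.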